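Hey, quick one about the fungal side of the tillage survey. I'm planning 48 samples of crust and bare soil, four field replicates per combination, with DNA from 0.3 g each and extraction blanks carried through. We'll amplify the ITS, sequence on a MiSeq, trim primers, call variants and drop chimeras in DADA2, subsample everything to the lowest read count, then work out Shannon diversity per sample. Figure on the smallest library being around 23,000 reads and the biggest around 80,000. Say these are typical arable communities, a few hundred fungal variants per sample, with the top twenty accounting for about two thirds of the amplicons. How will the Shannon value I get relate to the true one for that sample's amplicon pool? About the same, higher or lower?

My first thought is that a finite sample misses rare variants, which pulls Shannon diversity down, so I want to know by how much. The usual approximation for that bias is the number of variants minus one, divided by twice the read count. With 300 variants and 23,000 reads, that is roughly 0.007 natural-log units, and with 600 it is roughly 0.013.

Is the tail sampled well enough for that approximation? The third of the amplicons outside the top twenty gets about 7,700 reads. Spread over a few hundred variants, that averages a few tens of reads each. An uneven tail will leave some unseen and make the bias a little larger, but those variants carry very little weight. I would expect a true Shannon value of roughly 3.5 to 4.5, so the loss is well under one percent. Subsampling an 80,000-read library just puts it in the same position as the smallest.

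Then I wonder about DADA2, which generally doesn't call singletons and can absorb very rare variants into abundant neighbours. Filtering or merging can also lose unusually long ITS sequences. To shift Shannon by a few tenths, these steps would have to remove or misassign a substantial share of the reads, at least several percent. With primers trimmed and ordinary ITS handling, without fixed-length truncation, I would expect a few hundredths, perhaps slightly offset by surviving errors and chimeras. Differences in rDNA copy number and primer matching don't enter into it, because your target is the amplicon pool itself.

So I expect about the same value. Strictly, it will tend to be a shade lower, by roughly 0.01 from sampling and perhaps a few hundredths after processing. Your 23,000 reads are ample for Shannon diversity in these communities, and the plan can stand.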